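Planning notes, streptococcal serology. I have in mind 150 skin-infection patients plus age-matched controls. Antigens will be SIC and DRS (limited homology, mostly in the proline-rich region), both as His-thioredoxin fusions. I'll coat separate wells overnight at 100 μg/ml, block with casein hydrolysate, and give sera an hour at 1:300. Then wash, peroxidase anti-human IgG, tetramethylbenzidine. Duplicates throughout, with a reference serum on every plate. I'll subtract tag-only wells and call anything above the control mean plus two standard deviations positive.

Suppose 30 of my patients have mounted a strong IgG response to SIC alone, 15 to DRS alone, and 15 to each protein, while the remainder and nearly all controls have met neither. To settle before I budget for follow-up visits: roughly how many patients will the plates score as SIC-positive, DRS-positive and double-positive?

The fusion partner is the first thing that could link the two assays, since antibodies to thioredoxin, the His tag or residual E. coli proteins could bind both preparations. Similarly purified tag-only wells remove most of that signal, and any mismatch should be small beside a strong response at 1:300. Thioredoxin can also reduce antibody disulfides, but it needs a supply of reductant, which washed wells lack.

Coating at 100 μg/ml should saturate the plastic, and densely packed antigen favours bivalent binding of weak antibodies, including any recognising both proline-rich regions. To turn many single responders into double positives, however, those antibodies would have to be common and survive dilution and washing. Limited homology makes occasional crossover plausible but gives little reason to expect it throughout. Competition with each soluble protein could resolve doubtful sera.

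Casein hydrolysate is a less complete blocker than intact casein, but the heavy coat leaves little bare plastic, and control sera experience the same background. The remaining nonspecific signal is therefore built into the cutoff. Mean plus two standard deviations passes roughly 2 to 5% of unexposed people, depending on skew, adding about two to five of the 105 SIC nonresponders and two to six of the 120 DRS nonresponders.

The plates should thus score close to the true counts of 45, 30 and 15: roughly 48 SIC-positive, 33 DRS-positive and 16 or 17 double-positive, with the doubles included in both totals. Following up everyone positive for either antigen means budgeting for about 65 patients.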